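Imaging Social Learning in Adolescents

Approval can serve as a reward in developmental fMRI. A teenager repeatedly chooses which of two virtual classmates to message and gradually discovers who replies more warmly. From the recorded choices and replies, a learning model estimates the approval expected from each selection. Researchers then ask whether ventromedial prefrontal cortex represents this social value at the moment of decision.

A teenager who expects approval usually also feels sure of choosing well. Because this region tracks confidence too, a value-only analysis can mislabel its activity.

Before every reply, obtain a 50–100% rating that the friendlier classmate was chosen. Convert ratings and chosen values to z-scores within participant and run, allowing direct comparison. Fit both at option onset in one general linear model, unorthogonalised, then test each weight and their difference across participants. Only a surviving value weight supports social value coding beyond confidence, though a null cannot exclude it.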